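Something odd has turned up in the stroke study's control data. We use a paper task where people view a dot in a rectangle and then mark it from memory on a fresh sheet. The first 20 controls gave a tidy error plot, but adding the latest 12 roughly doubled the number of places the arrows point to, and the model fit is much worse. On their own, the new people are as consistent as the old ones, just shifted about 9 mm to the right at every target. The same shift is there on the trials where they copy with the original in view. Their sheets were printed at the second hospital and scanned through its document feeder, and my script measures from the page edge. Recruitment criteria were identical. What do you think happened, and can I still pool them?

This is almost certainly a printing or scanning offset, and you should be able to pool them after remeasuring. A uniform shift that survives copying is unlikely to be memory, and overlaying two offset maps would double your convergence points.

Most likely the rectangle sits differently on the second hospital's sheets. Check for an A4/Letter mismatch, since centring on the wrong size shifts things about 9 mm along the long axis. Otherwise, the feeder or its automatic cropping has moved the page edge in the image.

Take a few sheets from each site and measure from the paper edge to the rectangle with a ruler. A difference on paper implicates the printer, while a difference only in the scans implicates the scanner. Check the rectangle's size too, in case it was printed with "fit to page".

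For either cause, have the script find the rectangle's four corners and express every mark relative to those, which also corrects skew and scale. Rerun all 32 controls and any patients, because this offset could pass for neglect. If corner detection fails, click them by hand.

Pool once the copy trials agree across sites. If the shift remains when measured from the rectangle itself, check the second site's stimulus sheets and seating, and keep site in the model until it is explained.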